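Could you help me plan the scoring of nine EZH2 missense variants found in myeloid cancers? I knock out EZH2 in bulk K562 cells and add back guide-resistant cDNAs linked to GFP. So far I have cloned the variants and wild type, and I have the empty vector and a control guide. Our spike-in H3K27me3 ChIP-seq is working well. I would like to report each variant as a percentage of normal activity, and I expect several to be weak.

Clone one more construct before you start: catalytically dead EZH2, such as Y731F, with the numbering checked against your isoform. Cells rescued with it will define 0%.

EZH1 protein can rise when EZH2 is knocked out and fall again when EZH2 returns, whether or not the returning protein is active. Empty-vector cells therefore appear to carry compensating methylation that rescued cells lack, and subtracting their signal understates your variants. If empty vector sits a fraction f of the way from dead to wild type, a true activity a reads as (a − f)/(1 − f). Were f one quarter, a quarter-active variant would look completely inactive.

1. Run wild-type, dead, variant, empty-vector and control-guide arms in parallel, delivering guide and rescue together.
2. Sort for matched GFP around day 7, aiming for near-endogenous EZH2, and harvest around day 14.
3. Confirm expression by western blot and PRC2 assembly by co-immunoprecipitation for every construct, including the dead one. Blot EZH1 in all arms.
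4. Calculate S, the spike-in-normalized signal over one fixed set of target regions.
5. Check that wild-type rescue resembles the control-guide arm and that EZH1 is similar across rescued arms.
6. Within each independent replicate, calculate activity (%) = 100 × (S_variant − S_dead)/(S_WT − S_dead).
7. Report empty vector separately on that scale. A positive score is compatible with a successful knockout.

Flag any variant that is unstable or fails to assemble, and compare it with empty vector, because lingering EZH1 could pass for partial activity. A score of zero also need not mean a broken active site, since lost nucleosome contact can look the same.

The evidence for this baseline gap is narrow, its link to EZH1 is correlative, and it has no established size. Step 7 measures it in your cells. If the two baselines coincide, either will serve.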